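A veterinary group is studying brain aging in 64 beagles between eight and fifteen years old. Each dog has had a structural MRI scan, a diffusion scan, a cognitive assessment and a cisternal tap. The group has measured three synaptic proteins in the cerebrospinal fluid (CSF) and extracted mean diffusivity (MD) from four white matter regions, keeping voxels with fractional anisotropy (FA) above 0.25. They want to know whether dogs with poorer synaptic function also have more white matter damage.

**Question 1. Would a negative slope of MD on protein, adjusted for age and white matter volume, answer their question?**

It would not, because old dogs differ in ventricular size. Larger ventricles may dilute CSF proteins while also putting more fluid into voxels counted as white matter. CSF has roughly four times the diffusivity of that tissue, so a little raises MD appreciably. Low protein and high MD could therefore coincide without any link between synapses and axons. Mildly contaminated voxels still pass the FA cutoff, and white matter volume is a poor substitute for measuring the ventricles.

**Question 2. What analysis should they run?**

They should measure total ventricular and intracranial volumes on each structural scan, regress the first on the second, and standardize the residuals to obtain V. After checking how V relates to each protein and each region's MD, they should fit two models to the same dogs:

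MD ~ protein + age + sex + other covariates

MD ~ protein + age + sex + other covariates + V

This comparison is the essential step, and all twelve protein–region pairs need it because their sensitivity may differ. They should report both protein coefficients with confidence intervals, along with the attenuation, 1 − (coefficient with V / coefficient without V). They should then repeat the analysis without cognitively impaired dogs.

**Question 3. What may they conclude?**

A coefficient that holds supports an association independent of ventricular size. One that shrinks substantially cannot be separated from ventricular enlargement, whereas lost significance alone may just mean lower precision. Shrinkage does not prove artifact, since real degeneration also enlarges ventricles. The evidence for this concern is limited and comes from people, so the group could probe contamination in their dogs with eroded masks, and dilution with reference-protein normalization.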